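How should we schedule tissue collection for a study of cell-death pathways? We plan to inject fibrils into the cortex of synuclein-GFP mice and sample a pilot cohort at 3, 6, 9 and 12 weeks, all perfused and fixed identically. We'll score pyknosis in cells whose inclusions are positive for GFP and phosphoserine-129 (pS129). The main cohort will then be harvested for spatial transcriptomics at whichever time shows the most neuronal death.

Best answer: People will warn you that uneven fixation produces shrunken nuclei, but identical processing should keep that from favouring one time point. Look instead at how cells qualify for scoring. You are seeking the sickest cells through a label, and sickness can go with losing a label, so the count may be poorest just when damage is greatest. Something comparable occurs in tumours after vaccination against a self antigen. Receptor-binding probes can overlook impaired T cells, probably because stable binding needs more or stronger receptors than they have.

For you, the qualifying label is pS129. A small subset of inclusions lacks it, for reasons unknown, and these often accompany pyknotic nuclei. Your curve will run low, and if the missing share varies with time, you could spend the main cohort on the wrong week.

Build the pilot curve from GFP alone, accepting intense, compact or flame-shaped objects above thresholds from unseeded transgenics. Assign each to a nucleus in three dimensions, then score pyknosis and pS129, keeping the negatives. Support the death calls with TUNEL or cleaved caspase-3.

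Also rotate NeuN, GFAP and Iba1 across adjacent sections, retaining unlabelled cells. After about 50 days, astrocytes can hold roughly 90% of inclusions, and they persist for months, while affected neurons last about a week. Plot the types separately, and book the harvest for the week when pyknotic neurons with GFP-defined inclusions are most numerous.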